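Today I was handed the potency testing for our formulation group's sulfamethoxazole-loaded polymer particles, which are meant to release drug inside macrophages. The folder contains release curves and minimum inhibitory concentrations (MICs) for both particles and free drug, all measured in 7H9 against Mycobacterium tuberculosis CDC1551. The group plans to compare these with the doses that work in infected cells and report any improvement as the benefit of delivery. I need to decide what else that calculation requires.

My first concern is the strain. CDC1551 has defective MetH and relies on MetE to recycle methylfolate. Vitamin B12 represses MetE, apparently trapping folate and making sulfonamides much more potent. Our broth lacks B12, but host cells seem to supply it, so I could end up crediting the particles for a vitamin's effect.

I need MICs for both preparations in three media: plain 7H9, 7H9 with B12, and 7H9 with B12 and 1 mM L-methionine. I'll run MetH-intact H37Rv alongside. I'll titrate cyanocobalamin from 1 µM, away from light, until the MIC levels off.

Untreated and empty-particle wells belong in every combination. If B12 alone stops growth, I can't read that MIC.

For each preparation, I'll divide the plain MIC by the B12 MIC. A large ratio confined to CDC1551 points to its defect, and persistence with methionine argues against mere starvation.

I don't know whether encapsulation changes this response. I'll therefore judge delivery by comparing particles directly with free drug in serum-fed macrophages, counting both strains at 0 and 72 hours against untreated controls.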